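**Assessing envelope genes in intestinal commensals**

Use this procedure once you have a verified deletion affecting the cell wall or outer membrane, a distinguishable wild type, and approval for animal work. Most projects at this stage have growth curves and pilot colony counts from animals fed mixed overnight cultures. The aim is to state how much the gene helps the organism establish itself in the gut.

1. Prepare two mutant/wild-type mixtures, one from stationary cultures and one from exponential cultures. Resting mutants can appear normal, hiding even a severe colonization defect.

2. Give separate groups equal viable doses, handled identically, so that only phase differs.

3. Divide each animal's recovered mutant/wild-type ratio by the plated ratio it received. Compare the logarithms between groups to detect a phase effect.

4. Require values near one in both groups before calling the contribution small under these conditions. Evidence on how often masking occurs is thin, so each gene needs its own check.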